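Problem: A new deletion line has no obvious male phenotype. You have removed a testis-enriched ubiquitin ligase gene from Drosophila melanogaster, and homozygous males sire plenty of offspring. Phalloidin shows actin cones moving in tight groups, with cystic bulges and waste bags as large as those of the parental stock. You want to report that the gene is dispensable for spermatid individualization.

Writing "dispensable" now could clear a line in which about half the cysts fail completely. Successful cysts supply the sperm, and cones can travel together without enclosing spermatids. Evidence for such well-hidden failure is thin and its frequency is unknown, so check your own line directly.

1. Record the phalloidin result as unresolved. Scattered cones or small bulges would have suggested a defect, but their absence cannot exclude one.
2. Cross-section testes from several mutant and parental males, aged two to four days, for transmission electron microscopy. This is the deciding step. Choose an acceptable difference from controls before looking.
3. Select central cysts with differentiated mitochondrial derivatives, including an electron-dense major derivative. Immature cysts normally share cytoplasm, and darkening starts before individualization, so measure how often these criteria admit unfinished control cysts.
4. Score enclosure. All 64 spermatids should have separate membranes, each surrounding one axoneme and its derivatives. Several axonemes in common cytoplasm indicate failure, often with enlarged minor derivatives.
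5. Score cytoplasm removal separately, since enclosed cells can keep large cytoplasmic fingers. Active effector caspase persisting behind the bulge supports failed clearance, provided the mutant stains at all.
6. Count each cyst once and report the defective fraction per male. Zero failures among n independent cysts gives a 95% upper bound near 3/n, or 10% for 30. Clustering within males makes this optimistic.
7. Check mitochondrial differentiation and axonemal tubulin polyglycylation. If either is abnormal, failure may be secondary, and these data cannot establish a direct role.

Call the deletion normal only if both scores fall within your margin. Partial failure in a null means the gene contributes without being absolutely required, and double mutants can test for overlapping pathways. If you cannot obtain sections, report fertility and apparently normal cone movement, and leave the requirement open.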